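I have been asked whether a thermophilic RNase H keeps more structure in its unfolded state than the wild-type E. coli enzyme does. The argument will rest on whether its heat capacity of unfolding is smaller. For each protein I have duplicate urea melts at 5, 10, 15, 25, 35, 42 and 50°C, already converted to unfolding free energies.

My answer depends on a difference between two curvatures, so a bias in either could decide it. The apparent ΔG of the E. coli enzyme levels off below 15°C instead of continuing downward. Fitting everything would lower its ΔCp and could erase the very gap I am looking for.

For each protein, I will set aside 5 and 10°C and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are in kelvin, Ts is where stability peaks, and ΔHs is the unfolding enthalpy there. Then I will compare the omitted values with the extrapolation, excluding any cold range that deviates systematically beyond replicate and prediction uncertainty. If a plateau is responsible, ΔCp should climb and then settle as I raise the cutoff.

The thermophilic protein needs its own verdict, since this behavior is established in only one protein. Its cold points go back in if they follow its curve.

Finally, I will bootstrap replicates within temperatures and report the difference at each cutoff, with exclusions stated. Only the settled values belong in an argument about residual structure.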